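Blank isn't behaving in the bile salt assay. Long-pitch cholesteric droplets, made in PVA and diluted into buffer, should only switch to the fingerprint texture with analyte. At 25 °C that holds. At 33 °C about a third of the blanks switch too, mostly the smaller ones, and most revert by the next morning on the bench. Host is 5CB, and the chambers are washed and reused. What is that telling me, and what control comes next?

Most likely you're too close to clearing. 5CB clears near 35 °C, usually lower once doped, and the usual 87 to 89% hydrolysed PVA can switch from planar to normal anchoring there. Reversion on cooling fits. Bile salt left in the chambers comes second, since traces could tip warm droplets over.

Run blanks in new and reused chambers at 25, 30 and 33 °C, comparing similar droplet sizes. Equal switching in both points to temperature, while extra switching in reused chambers means carryover, so go disposable. Finish by warming until the droplets clear, with a thermocouple in the chamber.

Work at least 5 °C below that point. If you need 33 °C, try making the droplets in 99+% hydrolysed PVA, with 0.1% in the buffer. It has almost none of the acetate groups thought to drive the switch, but check that blanks stay planar and bile salt still registers. Or move to E7, which clears near 60 °C. Either needs a fresh calibration.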